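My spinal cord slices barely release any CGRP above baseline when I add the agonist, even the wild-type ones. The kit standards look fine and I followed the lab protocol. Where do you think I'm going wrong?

My best bet is that the CGRP is being diluted or lost before the assay, since good standards only show that the kit works. To narrow it down, give fresh wild-type slices 50 to 60 mM KCl, replacing equal NaCl, alongside your agonist. Also spike known CGRP into buffer and carry it through collection.

1. If baseline and KCl samples both sit near the detection limit, use more tissue in less volume. Pool several dorsal lumbar slices in 200 to 300 µL and collect for ten minutes.
2. If spike recovery is poor, add 0.1% BSA and a peptidase inhibitor such as 10 µM thiorphan, use low-binding tubes and chill samples immediately. Make the standards in the same buffer.
3. If baseline is high and KCl adds little, the slices are probably damaged or still leaking. Dissect quickly in ice-cold oxygenated solution, then allow 45 to 60 minutes of recovery with several washes. Check that the release buffer contains about 2 mM calcium and is at 32 to 37°C.
4. If KCl works but the agonist doesn't, make fresh stock, try a concentration range and compare it with 1 µM capsaicin. Some agonists only enhance evoked release and need a submaximal stimulus alongside.

Keep the slices afterwards and extract them in hot 2 M acetic acid. Plenty of remaining CGRP points to failed release, while very little suggests depletion or too little dorsal horn.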